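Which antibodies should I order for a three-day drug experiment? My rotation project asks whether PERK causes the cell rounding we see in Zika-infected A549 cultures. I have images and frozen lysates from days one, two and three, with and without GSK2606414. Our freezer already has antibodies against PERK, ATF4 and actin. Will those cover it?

Order phospho-IRE1α and total IRE1α, and run them alongside PERK for all three days. In these infected cells, GSK2606414 can leave IRE1α phosphorylation intact on day one yet partly suppress it on days two and three. Adjusting the dose is unlikely to separate the effects. ATF4 and spliced XBP1 cannot settle this, because they wane while the sensors stay phosphorylated.

Divide phospho-IRE1α by total, then compare drug with vehicle within each day. The supporting evidence is narrow, so let your replicates decide. If that ratio drops, try PERK knockdown before blaming PERK for the rounding.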